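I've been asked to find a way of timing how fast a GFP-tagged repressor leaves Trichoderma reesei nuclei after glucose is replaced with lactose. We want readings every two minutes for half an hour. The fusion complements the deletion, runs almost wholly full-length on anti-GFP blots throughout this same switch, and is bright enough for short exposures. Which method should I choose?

Imaging would mean letting a marker vouch for its owner, which fails if they separate. Natural killer cells, for instance, collect a surface marker from activated T cells and get misclassified. The danger in this fungus is that GFP can outlive a degraded factor, apparently within the nucleus, and disguise its loss.

That needs an appreciable pool of detached GFP, though. This fusion stays whole in my conditions and across my time window, so fluorescence is a reasonable measure of it. I'll use ordinary confocal time-lapse imaging, keep exposures unsaturated, correct for background and bleaching, and take the half-time from the nuclear intensity curve.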